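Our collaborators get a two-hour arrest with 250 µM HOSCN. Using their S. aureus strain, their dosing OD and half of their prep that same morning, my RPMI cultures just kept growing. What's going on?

The RPMI itself is my first suspect, especially if they use LB. S. aureus in RPMI can grow straight through 250 µM HOSCN, a dose that stalls it in LB. The reason is unclear: RPMI components may consume the oxidant, or cells grown there may tolerate it better.

Strains may differ, so ask what they use, then grow and dose cells in both media side by side with one prep, matching their flask fill and shaking. Read every 15 minutes so you don't miss a short pause. Arrest only in theirs implicates the medium, while arrest in neither points to the stock.

Look at additives too. HOSCN reacts rapidly with reduced thiols, so cysteine, mercaptoethanol, extra glutathione or, to a lesser extent, serum can remove part of the dose. Plain RPMI has only about 3 µM glutathione and supplies cystine rather than cysteine, so its own thiols can't consume 250 µM, but that doesn't rule the medium out.

Next comes decay after the split. HOSCN loses strength with time and warmth, so a journey or a wait on the bench could leave you underdosing if you used their morning reading. Keep it on ice and measure it again just before use. Less likely, the same OD on your spectrophotometer means more cells, and therefore faster clearance. Reading one culture on both instruments settles that.

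You can test for oxidant loss without cells. Assay your stock with TNB, then add 250 µM to buffer, your complete RPMI and their medium, and measure what remains at 0, 15 and 30 minutes. Use the loss of absorbance at 412 nm, with 14,150 per molar per centimetre and two TNB per HOSCN, and run an oxidant-free control for each medium. A weak stock points to handling, while rapid loss only in yours points to quenching. If it holds up everywhere, suspect more tolerant cells.

If their medium restores the arrest, use it for direct comparisons. If you need RPMI, you'll probably need at least twice the dose. Omit any reducing supplements and try 250, 500 and 750 µM as your stock allows, with matched buffer controls, or halve the dosing OD. Check CFU to confirm you're getting arrest without killing.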